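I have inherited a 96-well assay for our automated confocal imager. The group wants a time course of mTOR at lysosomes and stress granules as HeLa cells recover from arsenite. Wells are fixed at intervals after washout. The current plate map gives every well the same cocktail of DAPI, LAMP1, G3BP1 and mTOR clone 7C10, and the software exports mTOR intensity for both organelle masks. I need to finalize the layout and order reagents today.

The software will return a granule value whether or not my antibody can see mTOR there. Since 7C10 reveals the lysosomal pool, I could get a flat granule curve and wrongly conclude that nothing happened. Switching entirely to a granule-detecting antibody could lose the lysosomal curve instead.

So I need two sets of wells at every time point, including untreated controls. One gets 7C10 and the other gets sc-1549-R. Both are rabbit, which rules out sharing a well with our secondaries. I will keep both markers wherever hosts permit. If I cannot obtain sc-1549-R, I will first screen antibodies to other epitopes in arsenite-treated wells.

My lysosome curve will be 7C10 intensity in LAMP1 masks over nearby cytoplasm. My granule curve will be the equivalent ratio for sc-1549-R in G3BP1 masks. I cannot combine them into percentages of total mTOR.

Support for the antibody difference is only qualitative, so I will reserve mTOR knockdown wells for each stain, watching the granule signal especially. Matching Raptor wells will show whether that subunit follows the same course.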